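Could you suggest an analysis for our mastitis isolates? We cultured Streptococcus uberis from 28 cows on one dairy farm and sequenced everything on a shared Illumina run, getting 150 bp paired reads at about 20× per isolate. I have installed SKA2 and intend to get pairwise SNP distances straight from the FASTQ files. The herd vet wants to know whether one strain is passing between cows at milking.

At 20×, SKA2's default minimum k-mer count of 5 can discard over half the true SNPs, so separate infections may resemble transmission. Real k-mers often appear fewer than five times and get removed as errors.

1. Run `ska cov` at your chosen k, including the shallowest isolates.
2. Inspect the suggested cutoff and the histogram's trough, which is more sensitive. Expect about 3.
3. Pass that value to `ska build --min-count`, then calculate distances.
4. Compare clusters across thresholds, and report depth and threshold.

Even then, allow for roughly a tenth of SNPs being missed.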